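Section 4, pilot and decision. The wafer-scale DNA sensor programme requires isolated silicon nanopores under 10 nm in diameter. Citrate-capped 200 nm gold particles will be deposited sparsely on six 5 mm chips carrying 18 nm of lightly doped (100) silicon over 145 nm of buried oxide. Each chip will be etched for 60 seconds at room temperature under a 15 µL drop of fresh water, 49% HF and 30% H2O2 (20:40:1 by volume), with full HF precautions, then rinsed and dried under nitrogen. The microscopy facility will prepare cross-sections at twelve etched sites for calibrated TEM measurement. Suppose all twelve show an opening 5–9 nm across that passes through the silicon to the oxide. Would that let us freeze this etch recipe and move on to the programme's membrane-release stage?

Your openings would be far smaller than the 200 nm particles, which first makes me wonder whether to believe them. But a sphere touches a flat film over a small area, and you have only 18 nm of silicon to cross, so a narrow opening is plausible. Calibrated TEM can readily resolve 5 to 9 nm. HF reaching the buried oxide could undercut it, but that would support the pores being open, and you will be removing oxide at release anyway. Twelve consistent sites, if spread over the six chips, would also be encouraging repeatability for a pilot.

Now consider what you need those images to mean, which is that each site holds one small hole in otherwise intact silicon. A cross-section samples a thin strip and projects through its thickness. An opening 7 nm across in that view could be a round pore, the narrow direction of a slit, or one member of a cluster whose neighbours were milled away or hidden by overlapping silicon. All twelve measurements could be correct without any site being an isolated nanopore.

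Does this chemistry give you reason to take that seriously? I think so. Gold catalyses peroxide reduction and injects electronic holes into silicon, and dissolution need not stay at a single contact point. A faceted particle can also touch in several places. With a particle more than twenty times wider than the opening, there is room for satellite pores or a porous patch beneath it. Sparse deposition separates the particles but does not ensure one pore per particle. I can't say that clusters will form, but they would give your sensor parallel current paths, and more cross-sections would share the same blind spot. Looking from above would show number and shape together.

So I am confident that this result alone would not justify freezing the recipe. Have the facility prepare a plan-view TEM specimen from the remaining etched material, and examine the whole particle footprint and its surroundings at a dozen or so sites, removing any obscuring gold and comparing with particle-free silicon. Freeze the recipe and move to release only if those sites consistently show a single opening under 10 nm in every direction, surrounded by intact film.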